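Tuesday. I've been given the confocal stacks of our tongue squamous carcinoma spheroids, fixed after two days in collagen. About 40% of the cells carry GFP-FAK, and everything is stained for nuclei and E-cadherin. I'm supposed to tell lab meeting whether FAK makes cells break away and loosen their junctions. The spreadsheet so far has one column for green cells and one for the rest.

Comparing those columns is tempting, but the nongreen cells live alongside the FAK cells. If they do most of the escaping, I could conclude that FAK restrains cells when it actually drives them out.

So I need separate GFP-only spheroids of similar size and transfection efficiency, imaged identically. Per transfection, I'll take the detached fraction with FAK minus that with GFP alone, first for everything, then nongreen against nongreen, then green against green. E-cadherin gets those same three subtractions at matched positions. I won't scale its intensity to the cells next door.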